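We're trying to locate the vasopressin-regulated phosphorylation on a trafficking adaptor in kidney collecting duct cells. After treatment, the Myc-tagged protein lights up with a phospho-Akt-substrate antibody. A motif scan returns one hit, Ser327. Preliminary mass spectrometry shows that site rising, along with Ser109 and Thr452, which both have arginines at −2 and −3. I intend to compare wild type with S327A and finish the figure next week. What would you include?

Build combined mutants now, including S109A/S327A/T452A, because S327A alone will probably retain the band. Akt-substrate antibodies nominally need arginines at −5 and −3, but they can also detect PKA-type sites like your other two. One scan hit can therefore conceal several detected sites.

Then work through the following steps.

1. Complete the site list by mass spectrometry of treated and untreated adaptor, noting gaps in coverage. Treat every induced site with nearby upstream basic residues as a candidate, without estimating its share from motif fit.

2. Blot wild type, each single mutant and the combinations, with and without vasopressin. Divide each phospho-signal by recovered Myc signal, then calculate:

   Retained fraction = (mutant stimulated − mutant basal)/(wild-type stimulated − wild-type basal).

3. Add substitutions until induction reaches background. This implicates the set, but does not prove that the antibody sees every member. Restore sites one at a time if you need that answer. Check that the combined mutant still localizes and binds its partners, since a damaged protein could also lose signal.

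4. Confirm each site on endogenous adaptor with a site-specific antibody validated against the matching mutant. S327A should abolish a phospho-Ser327 signal even while the motif band persists. That persistence is no reason to dismiss Ser327 as a phosphorylation site.

5. Identify the kinase separately. Vasopressin raises cAMP in these cells, so PKA could be responsible even at Ser327. Compare forskolin with insulin, and test vasopressin with PKA and Akt inhibitors. Follow known substrates, such as VASP for PKA and PRAS40 for Akt, to verify that the treatments worked.

The expectation of a surviving band rests on limited, qualitative evidence from overexpressed protein. If Ser327 proves to be the only phosphorylated site your antibody recognizes, its mutation will suffice, and the same panel will show that.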